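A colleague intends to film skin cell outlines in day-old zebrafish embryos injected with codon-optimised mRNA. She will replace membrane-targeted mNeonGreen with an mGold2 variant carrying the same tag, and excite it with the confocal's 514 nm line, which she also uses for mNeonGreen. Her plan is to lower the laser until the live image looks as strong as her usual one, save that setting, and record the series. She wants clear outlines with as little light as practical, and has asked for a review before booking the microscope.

The plan is sound. Lowering the laser after a change of label goes wrong when the new protein is no brighter than the old one in the embryo. That is the position with the monomeric StayGold variants at 488 nm, as membrane labels in day-old zebrafish. mStayGold only about equals mNeonGreen, StayGold-E138D gives roughly half as much signal, and mBaoJin is dimmer too. Their advantage is slower bleaching, so anyone who cuts the power for them gets a weaker picture.

She is using an mGold2 variant at 514 nm. Under that excitation it really is brighter than mNeonGreen in these embryos, so she has extra signal to trade for a smaller light dose. Whether the extra comes from the molecule itself or from the amount of protein present makes no difference to that choice. She is also choosing the power by looking at the specimen, which ties the setting to the signal she actually gets.

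She can follow her ordinary routine.

1. Inject at the one-cell stage as usual, and mount healthy embryos at a day old.
2. Select the 514 nm line and a detection window suited to the yellow emission, as in any change of label.
3. Keep her normal gain, pinhole and scan speed, so that a strong-looking image reflects collected light and not extra amplification.
4. Lower the power until the outlines reach her accustomed intensity, with no saturated membranes.
5. Save the setting and use it for all embryos in the series.
6. Record the movies, giving fading and embryo condition the same attention she always does.

Nothing here calls for a different protein or a separate calibration experiment. My recommendation is that she book the microscope and turn the laser down as proposed.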